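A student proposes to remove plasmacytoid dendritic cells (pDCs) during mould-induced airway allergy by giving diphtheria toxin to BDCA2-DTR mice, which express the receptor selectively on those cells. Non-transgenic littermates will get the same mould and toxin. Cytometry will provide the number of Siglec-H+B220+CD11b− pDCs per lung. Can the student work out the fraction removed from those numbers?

A gate's count after treatment equals its control count, minus cells lost, plus cells gained. Gains obscure losses under repeated CD11c-directed depletion in fungal-allergic Cd11c.DOG lung, where CD64+ inflammatory dendritic cells swell the broad MHCII+CD11c+ gate.

This design, however, targets pDCs selectively and counts them in their own gate, which excludes those CD11b+ inflammatory cells. That gain term drops out, leaving cells lost equal to control minus treated. Dividing by control gives the fraction removed: 1 − (mean transgenic count / mean littermate count). The student should use the pDC counts as planned.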